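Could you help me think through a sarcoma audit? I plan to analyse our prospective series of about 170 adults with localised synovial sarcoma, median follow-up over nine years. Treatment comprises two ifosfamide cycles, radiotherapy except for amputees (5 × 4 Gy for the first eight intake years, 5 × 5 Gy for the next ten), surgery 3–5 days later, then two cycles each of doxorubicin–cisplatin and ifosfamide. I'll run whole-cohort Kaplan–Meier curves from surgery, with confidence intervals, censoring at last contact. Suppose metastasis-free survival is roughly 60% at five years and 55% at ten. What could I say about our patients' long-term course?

My first thought is about pooling eighteen years of intake across a change in radiotherapy dose. The ten-year estimate will lean on earlier patients, so could the apparent flattening reflect a difference between eras? That would require substantially different metastatic risks. Moving from 20 to 25 Gy should mainly affect local control, while chemotherapy stayed the same, so I would expect little effect on distant relapse. Staging may have improved too, but the pooled curve remains a fair description of the patients you treated.

Next I wonder whether follow-up is long enough, since synovial sarcoma can metastasise late. With a median beyond nine years, there should be useful information at ten, probably from a few dozen patients still at risk. Censoring at last contact would mislead if many patients disappeared because they were relapsing, but nothing suggests that in this prospective series. The real limit is the thinner tail beyond ten years, where a flat curve would not establish cure.

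Then I look at what the figures imply. With 170 patients, my rough estimate of the 95% intervals is eight percentage points either way at five years and slightly more at ten. Dividing 55 by 60 gives about 92%, so someone alive and metastasis-free at five years has roughly an 8% chance of an event over the next five, compared with 40% in the first five.

I would therefore say that about 60% of your operated patients were alive without metastasis five years after surgery, and about 55% at ten, assuming your endpoint counts deaths as events. Most events occurred within five years, with a smaller continuing risk that supports prolonged follow-up. Reported with confidence intervals and numbers at risk, that is a sound account of durable distant control in over half of this cohort, though it does not measure the benefit of any treatment component.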